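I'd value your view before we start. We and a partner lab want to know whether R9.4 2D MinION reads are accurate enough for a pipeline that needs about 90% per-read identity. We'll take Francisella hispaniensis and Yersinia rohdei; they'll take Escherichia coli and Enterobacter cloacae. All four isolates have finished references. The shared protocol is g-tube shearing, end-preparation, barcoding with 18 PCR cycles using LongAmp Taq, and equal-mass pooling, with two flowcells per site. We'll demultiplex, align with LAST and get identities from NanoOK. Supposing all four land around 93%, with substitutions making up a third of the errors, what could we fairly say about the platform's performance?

Measuring accuracy by alignment was established on ordinary bacterial DNA with trusted references. It assumes that the molecules entering the pore match the reference and that their composition is representative. These isolates have finished references, but the molecules are PCR copies, so polymerase mistakes will be charged to the sequencer.

That contribution can be sized. At roughly one error per 10,000 bases per doubling, 18 cycles would add at most about 0.2%. The observed error is 7%, including about 2.3% substitutions. PCR would need to be around ten times worse to explain most substitutions, and removing its contribution would only improve an identity that already passes.

Composition could also matter, because AT-rich Francisella offers different homopolymers and sequence contexts. However, agreement across roughly 32% to 55% GC argues against a large effect. Species and site are confounded, but opposing effects that happen to cancel are unlikely. Amplification also removes methylation, so native DNA remains untested.

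Finally, identity describes aligned sequence, and a 93% average can include reads below 90%. The aligned fraction and the proportion above the cutoff will determine usable yield.

The fair conclusion is that R9.4 2D sequencing of these PCR-barcoded libraries gives about 93% aligned identity across four species and two laboratories, with errors comprising about one third substitutions and two thirds indels. Those errors arise overwhelmingly from sequencing and basecalling, and typical aligned 2D reads meet the pipeline's requirement.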